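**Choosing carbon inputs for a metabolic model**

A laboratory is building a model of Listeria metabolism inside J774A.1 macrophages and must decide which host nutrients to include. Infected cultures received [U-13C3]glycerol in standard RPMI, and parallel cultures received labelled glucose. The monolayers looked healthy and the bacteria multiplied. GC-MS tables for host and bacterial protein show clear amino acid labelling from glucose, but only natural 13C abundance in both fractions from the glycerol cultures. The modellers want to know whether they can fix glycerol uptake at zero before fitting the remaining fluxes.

These tables record the end of a journey in which the tracer enters the macrophage, reaches the bacterium and is built into protein. In J774A.1 cells, even 2.5 mM glucose can abolish labelling from glycerol in both partners, possibly by inhibiting host uptake. Standard RPMI contains 11 mM. Two blank fractions therefore cannot justify a zero flux, and neither healthy cells nor successful glucose labelling shows that glycerol arrived.

Repeat the measurement before fitting. Prolonged glucose withdrawal harms these macrophages, so keep it complete but brief.

1. Grow the cells in their usual medium with glucose.
2. At infection with the wild type, wash them and change to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine.
3. Keep every later medium change glucose-free. Dialysed serum is a reasonable but untested precaution.
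4. Harvest at about six hours, comparing host viability and bacterial counts with a glucose-fed infection.
5. Separate bacterial and host protein, hydrolyse each, and analyse the amino acids by GC-MS.
6. Correct for natural abundance. Calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i of their n carbons labelled.

Expect around a tenth of bacterial alanine carbon to be labelled, against a percent or two in the host. Bacterial enrichment well above the host's supports including glycerol uptake. Triply labelled aspartate is especially useful, because Listeria makes its own aspartate but can import alanine. For confirmation, a mutant unable to catabolise glycerol should show a more than tenfold drop. If both fractions remain blank, leave the flux unresolved.

Do not fit glucose-fed fluxes to these enrichments. Withdrawal may increase reliance on glycerol, and unlabelled glycerol from the host goes undetected. Evidence for the glucose effect is narrow and its threshold is unknown, so pilot other cell lines with and without glucose.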